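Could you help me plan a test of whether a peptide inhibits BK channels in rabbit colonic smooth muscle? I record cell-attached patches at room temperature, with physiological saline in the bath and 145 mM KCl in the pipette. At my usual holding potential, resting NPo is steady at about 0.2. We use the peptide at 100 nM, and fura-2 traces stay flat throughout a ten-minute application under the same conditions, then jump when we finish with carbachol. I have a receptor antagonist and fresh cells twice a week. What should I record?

A straightforward before-and-after comparison will answer your question.

That design can miss inhibition when an agonist raises cytosolic calcium, because the calcium activates BK channels while the inhibitory pathway closes them. Nearly silent patches make matters worse. In such cases, you would first hold calcium high with ionomycin in a calcium-containing bath. Your peptide leaves calcium unchanged, however, and the carbachol response shows that the dye could have reported a rise. An NPo of 0.2 also leaves plenty of room for a fall, so keep your present conditions.

1. Form a seal, set your usual holding potential, and let activity settle with the perfusion running.
2. Record a baseline. Start with three to five minutes, and extend it if successive segments disagree.
3. Apply 100 nM peptide at the same flow rate. Once activity is steady, record for a similar period.
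4. Wash out the peptide and look for recovery if the seal lasts.
5. For each period, calculate NPo = Σ(j × t_j)/T, where t_j is the time with exactly j channels open and T is the total time. Fractional inhibition is 1 − NPo(peptide)/NPo(baseline).
6. Compare unitary amplitudes between periods. The cell's membrane potential is unclamped, so a change in amplitude warns that voltage may have contributed to the effect.
7. On each recording day, give other cells vehicle on the same schedule to measure rundown.
8. In separate cells, apply the antagonist, record a new baseline, and then add peptide. Use the antagonist-only period as the reference for those cells.

Repeat this with cells from several animals, keeping each patch as its own control. A fall that exceeds rundown, occurs at constant unitary amplitude and is prevented by the antagonist supports receptor-mediated inhibition. If NPo holds steady, report that you detected no inhibition at this dose, and give the confidence interval.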